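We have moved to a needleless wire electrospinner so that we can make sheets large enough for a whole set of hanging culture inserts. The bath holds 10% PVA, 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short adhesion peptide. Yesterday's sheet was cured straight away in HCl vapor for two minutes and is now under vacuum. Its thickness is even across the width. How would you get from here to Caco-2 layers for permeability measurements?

Keep that sheet dry until you have a bath of 1 M NaOH ready. Whichever spinner makes these fibers, acid curing does not secure the blended peptide. If you remove the acid with water, buffer or medium, the peptide seeps out over about a day, and cells clump or lift as they would on bare PVA. Neither extra peptide nor a 1 M HCl soak prevents this.

Cut your discs dry and submerge them directly in the NaOH for 12 hours at room temperature, using eye and skin protection. This is what keeps the peptide in place, with no coupling reaction needed. Fiber diameter and pore size should be preserved. Treat the discs before mounting, since base can attack insert plastics.

Next, exchange culture medium over them until its pH remains that of fresh medium. Mount them, give them 12 hours of UV, and soak them in DMEM for 6 hours at 37 °C. Scale your seeding by area from 30,000 to 100,000 cells in 500 µL per well of an eight-well plate. Test an extract for cytotoxicity, and if an aldehyde quench is needed, do it after the base.

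Before measuring permeability, run two checks:

1. Spin some fluorescent peptide into a sheet. Follow discs and their soaking liquids for 24 hours in either water or NaOH, using pH-matched standards and dye alone in alkali. Treated discs should then release little during a further day in water.
2. A few hours after seeding, shake spare inserts at 50 rpm for 10 minutes to dislodge weakly held cells. Compare attached and floating counts with those from base-treated discs lacking peptide. Look for layers forming within two days.

Support for this procedure is limited to one formulation and one base concentration. Retention over weeks has not been shown, so extend the fluorescence check across your full Caco-2 differentiation period.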